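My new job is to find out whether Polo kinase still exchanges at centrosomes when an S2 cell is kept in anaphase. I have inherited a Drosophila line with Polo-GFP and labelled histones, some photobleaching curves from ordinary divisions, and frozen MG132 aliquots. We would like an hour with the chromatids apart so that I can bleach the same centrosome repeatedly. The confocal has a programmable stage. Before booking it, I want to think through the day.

My instinct is to watch one handsome metaphase and add the drug as it splits. That would do for human RPE1 or U2OS cells, where onset or 1–2 minutes earlier is right. In S2 cells I would be some 30–60 minutes late, and cyclin B would be gone before the proteasome was blocked. The drug has to go in long before I can tell who will divide when. I therefore need lots of candidates, and I must postpone choosing among them.

First, I will save as many metaphase positions as fit into a five-minute loop, with no drug present. I must not favour cells that look ready to go, since they will probably escape. After one baseline loop, I will bring the dish to 20 µM MG132, write down the time, and leave the drug on.

Then I will keep the entire loop running for an hour or more. Normal divisions at the beginning are no reason to discard the aliquot. The cells I want start anaphase about 30–60 minutes after dosing, so a 10:00 addition means onsets from about 10:30 to 11:00. Anything still in metaphase after that is probably stuck. I can then film my candidates faster for bleaching, and I need the microscope until noon at the earliest.

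To trust the arrest, I want condensed, separated chromatids and no new nuclei well after untreated cells have finished. In a spare dish, I will inhibit Cdk1 with 10 µM RO-3306 after 30–60 minutes of arrest, which should release the cells almost at once. If I can borrow a tagged cyclin B1 line, its centrosomes should stay visible during arrest.

I will read each movie from the start, because arrested cells can drift back to something resembling metaphase, and any midzone measurements must precede that. Cdk1 stays active too, so my curves need untreated anaphases beside them.

This timing is based on few cells at a single dose, and I cannot promise a yield. On day one I will plot fate against minutes from addition to onset, and I will repeat that if I change the line, concentration or temperature.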